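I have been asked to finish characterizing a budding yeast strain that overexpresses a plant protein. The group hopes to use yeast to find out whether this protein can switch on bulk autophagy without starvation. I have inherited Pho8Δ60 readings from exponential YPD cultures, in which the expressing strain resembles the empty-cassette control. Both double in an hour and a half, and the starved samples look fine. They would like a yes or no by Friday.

What would a yes have looked like? The assay counts enzyme that has piled up, and growth keeps thinning the pile. Dividing 1.5 hours by ln 2 tells me these cells retain only about two hours of delivery. Modest flux would barely clear background. I can't take comfort from identical doubling times, since the gap between strains shrinks anyway, or from starved cells, which keep what they activate.

So I need fed cells that have stopped dividing. I'll grow three cultures of each strain overnight in log phase, using synthetic medium, and reset them to OD600 0.3. After a baseline sample, each gets split between plain medium and 200 mM hydroxyurea, made fresh. I'll assay at four and eight hours and normalize to protein. I'm looking for a widening gap over a stationary control value.

This is an extension from a single hyperactive Atg13 allele, and dilution is the inferred explanation. I'll therefore check that the drug alone doesn't raise activity, and blot phospho-Sch9 to see that TORC1 stays active. Any positive should also need Atg17 but not Atg19.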